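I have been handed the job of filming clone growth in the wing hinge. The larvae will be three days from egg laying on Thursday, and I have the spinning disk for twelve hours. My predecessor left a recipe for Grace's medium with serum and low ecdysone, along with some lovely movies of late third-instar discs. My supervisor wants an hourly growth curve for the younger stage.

Can I simply reuse that recipe? Those movies only tell me that it suits older tissue. A young disc could slow down while looking perfectly healthy, and I would write that up as development. Extracellular adenosine can hold back fly cell division, and dissection takes the disc away from the larva's supply of deaminases.

So the addition I need is adenosine deaminase, at 8.3 ng/ml. For 20 ml, that means 16.6 µl of a fresh 10 µg/ml dilution, added on Thursday with the 20 nM 20-hydroxyecdysone. I'll note the specific activity and serum lot. A juvenile hormone analogue is tempting for young tissue, but methoprene reportedly doesn't help.

The support for the enzyme is qualitative, and the dose may need titrating. I'll split siblings between enzyme and vehicle at dissection, leaving some of each unimaged to check for light damage. Then I'll count late mitoses and plot ln(V₂/V₁)/(t₂ − t₁) hourly from three-dimensional clone volumes. If only the vehicle curves flatten, the plateau depends on the medium. If both flatten, I'll turn to oxygen, compression and insulin.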